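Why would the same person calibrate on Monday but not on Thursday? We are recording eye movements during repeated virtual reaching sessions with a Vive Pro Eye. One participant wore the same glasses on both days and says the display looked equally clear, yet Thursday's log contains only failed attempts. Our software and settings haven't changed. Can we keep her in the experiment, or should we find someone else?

Fold the headset's bottom rubber flaps down, clear of its lenses, each time you ease it over her glasses, and check that they stay put. Frames can catch them on one fitting and miss them on another, covering the infrared illuminators even while the display looks normal. Simply repeating calibration leaves them covered.

Warm the headset beforehand to limit fog, too, then recalibrate before replacing her. The evidence is informal, but she will probably pass. Check her gaze against known targets afterward, because glasses still cost some accuracy and precision.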